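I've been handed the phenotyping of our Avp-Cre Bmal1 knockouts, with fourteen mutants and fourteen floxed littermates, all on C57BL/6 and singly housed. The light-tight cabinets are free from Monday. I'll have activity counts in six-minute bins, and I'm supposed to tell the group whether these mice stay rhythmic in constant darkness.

Normally I'd score a fortnight of wheel running, but that can miss a late loss. In one such line, most wheel rhythms fade beyond detection after roughly 10 to 20 dark days, while weak home-cage rhythms apparently remain. That difference might reflect the assay, or just cohorts and scoring.

Since labs disagree, I need to check our colony. I'll randomize each genotype to wheels or none, put motion sensors everywhere, and record at least four weeks. I'll compare final-week periodograms within each assay, and withhold "arrhythmic" unless the wheel-free mutants fade too.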